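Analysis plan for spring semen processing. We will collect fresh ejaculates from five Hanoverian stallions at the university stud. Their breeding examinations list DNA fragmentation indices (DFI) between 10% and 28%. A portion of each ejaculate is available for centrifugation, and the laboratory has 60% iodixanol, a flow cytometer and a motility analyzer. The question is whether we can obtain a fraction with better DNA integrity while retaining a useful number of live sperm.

The primary fraction will be the 20%/30% iodixanol interface. Intact sperm are mostly lighter than 30% (1.163 g/ml), whereas dead and fragmented sperm lie between 30% and 40%. A plain 20%/40% interface would pool them and conceal any benefit of density selection.

Gel-free semen will be extended 1:1, then mixed equally with stock to give 30%. We will place 2 ml above 2 ml of 40% and beneath 2 ml of 20%, both prepared in isotonic buffer. Tubes will run at room temperature for 20 minutes at 1,000 × g.

The primary outcome will be each stallion's change in DFI from unprocessed semen to that fraction. We will measure DFI, viability, motility and morphology in all three bands, because these boundaries rest on few animals. Damage concentrated on the cushion will support the separation. Low DFI alone will not qualify the surface band, which typically holds malformed cells.

Recovery will equal band volume times concentration, divided by sperm loaded. We will budget for about half, or a fifth where fragmentation is high. No conclusions about fertility will be drawn.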